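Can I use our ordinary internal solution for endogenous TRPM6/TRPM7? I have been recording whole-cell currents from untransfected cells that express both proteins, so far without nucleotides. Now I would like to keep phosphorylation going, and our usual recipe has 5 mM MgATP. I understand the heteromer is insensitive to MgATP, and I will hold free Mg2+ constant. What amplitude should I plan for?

Best answer: Plan for about 30% of what you see now. The insensitivity you mention was reported for overexpressed channels. Native TRPM6 gives only about twofold protection, with an IC50 near 3.2 mM in mouse trophoblast stem cells against 1.5 mM without it. A mixture of homomers and heteromers might explain the discrepancy, but that is unsettled.

Multiply your present amplitude by 1 / (1 + (C/3.2)^1.8), where C is MgATP in mM. That leaves roughly 90% at 1 mM, 70% at 2 mM and half at 3 mM. Do keep free Mg2+ matched, but it is a separate inhibitor, and matching it will not prevent this loss.

For phosphorylation, I would try 1–2 mM and include a positive control to show that your pathway still works.

The constants come from a single cell type, so alternate nucleotide-free and candidate solutions on the same days. Compare outward current at +80 mV once it has fully developed, at around 400 seconds. If the ratio misses the prediction, titrate MgATP and fit your own curve.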